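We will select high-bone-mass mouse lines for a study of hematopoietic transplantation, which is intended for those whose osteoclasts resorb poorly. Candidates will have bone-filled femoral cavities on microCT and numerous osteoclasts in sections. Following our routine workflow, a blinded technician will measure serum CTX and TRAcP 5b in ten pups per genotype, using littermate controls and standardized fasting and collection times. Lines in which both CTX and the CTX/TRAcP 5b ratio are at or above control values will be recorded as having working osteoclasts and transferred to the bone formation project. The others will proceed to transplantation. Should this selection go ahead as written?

A marrow cavity filled with bone despite numerous osteoclasts already points strongly toward defective resorption, because osteoclasts are needed to excavate that cavity. Excess formation can narrow it too, but the serum rule would need to be very reliable to overturn this anatomy.

Blinding, littermates and standardized collection deal with observer bias, age and feeding effects, and ten pups should reveal large differences. The ratio also makes sense in principle. TRAcP 5b tracks osteoclast number, so many ineffective cells should give a low ratio even when CTX looks normal, and many defective lines would be correctly retained.

However, both criteria assume that circulating CTX reflects productive removal of mineralized bone. The assay detects type I collagen fragments, whatever process released them. Pups turn over collagen rapidly, and these mutants have an enlarged, abnormal skeleton that their littermates do not control for. When the usual osteoclast pathway fails, other proteases, including matrix metalloproteinases, can still cleave collagen, and the mouse assay cannot be assumed to exclude all their products. CTX could therefore be normal or elevated despite poor resorption. If it rises as much as TRAcP 5b does, the ratio passes too. The two criteria share a numerator, so their agreement is not independent confirmation.

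How often this would happen among these lines is uncertain, but it is a credible risk, and it would remove exactly the animals being sought. Even with passing serum values, this histology would leave osteopetrosis a leading explanation.

The selection should not go ahead as written. Before any line is transferred to the formation project, its osteoclasts should be differentiated from spleen precursors on bone or dentine, with pit area and depth compared against littermate cultures at similar osteoclast numbers. Lines that excavate poorly should remain transplantation candidates regardless of CTX.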